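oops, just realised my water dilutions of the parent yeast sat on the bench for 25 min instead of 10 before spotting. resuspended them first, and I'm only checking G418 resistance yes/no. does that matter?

No, that's fine. Yeast tolerate hours in water at room temperature, and an extra 15 minutes won't change whether they're G418 resistant. The main thing that happens in that time is settling, which you dealt with by resuspending.

Incubate as planned, usually two to three days at 30°C, and read the plates like this:

1. Check the parent on a plate without drug, if you spotted one. Growth there confirms that a blank G418 plate means sensitivity.
2. Score G418 from the dilute spots. Resistant cells form proper colonies, whereas sensitive ones can leave a faint film or a few specks in the densest spot.
3. If a parent that should be sensitive grows throughout, check the plates and the strain's identity, since the wait wouldn't cause that. About 200 µg/mL in YPD is usual, and G418 works poorly in minimal medium containing ammonium sulfate.

There's no need to redo the spotting.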